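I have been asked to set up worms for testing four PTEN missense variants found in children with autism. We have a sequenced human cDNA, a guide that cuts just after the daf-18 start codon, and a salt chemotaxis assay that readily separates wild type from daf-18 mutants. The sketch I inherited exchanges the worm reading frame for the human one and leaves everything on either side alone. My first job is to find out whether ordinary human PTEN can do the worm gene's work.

I should redraw this before ordering anything. Between the daf-18 promoter and the daf-18 3′ UTR, PTEN can be correctly inserted and fully transcribed while the worms avoid salt like nulls. I could end up dismissing a protein that does work at single copy.

The layout that rescues is native promoter, GFP::T2A, in-frame PTEN with its stop codon, and unc-54 3′ UTR, followed by a loxP-flanked cassette carrying neomycin resistance and pharyngeal GFP. I'll use homology arms of about 500 bp and leave the cassette in. Changing only the UTR is tempting, but its contribution hasn't been isolated, and low protein is only a suspected cause. I'll copy everything.

The same guide and arms, with PTEN omitted, will give me a matched null. I'll run that, wild type and the reference knock-in on the same day, scoring each plate as (A−B)/(A+B), where A counts worms at the salt and B counts worms at the control. Partial rescue will do if the gap from the null comfortably exceeds plate variation. Only then will I build the four variants, plus inactive G129E.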